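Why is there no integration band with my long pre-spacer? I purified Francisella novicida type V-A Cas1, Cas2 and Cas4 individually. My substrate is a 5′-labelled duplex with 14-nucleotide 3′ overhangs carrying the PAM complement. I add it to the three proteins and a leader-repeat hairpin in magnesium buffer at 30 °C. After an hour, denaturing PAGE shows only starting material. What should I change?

Most people would add more of everything or incubate longer, but that leaves the likely obstacle in place. Separately purified type V-A Cas1 can shut off Cas4's nuclease, so the overhangs stay too long to integrate. Give Cas4 a head start.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Incubate 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Titrate dose and time until shortened DNA persists, because free Cas4 can destroy it.
3. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C.
4. Stop with EDTA and proteinase K.

A co-expressed, co-purified complex is the alternative. The evidence is qualitative and comes from one system, so run simultaneous and no-Cas4 reactions alongside. Compare Cas4 cleavage with and without Cas1 to distinguish inhibition from dead enzyme, and sequence junctions before claiming correct PAM removal.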